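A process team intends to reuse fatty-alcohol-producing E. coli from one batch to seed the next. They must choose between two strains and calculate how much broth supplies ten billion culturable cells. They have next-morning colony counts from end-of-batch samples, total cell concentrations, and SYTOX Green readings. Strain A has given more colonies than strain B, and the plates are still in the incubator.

**1. Why can the team not yet choose A and calculate its volume?**

Cells stressed by their product may take days to form colonies, and the wait differs between strains. B could have fewer survivors, or more survivors that restart slowly. An incomplete count would inflate the calculated volume and might eliminate the better survivor. The stain cannot resolve this, because intact cells may never form colonies.

**2. What should they do with the plates?**

They should mark today's colonies, transfer the plates to room temperature, prevent drying, and recount daily. They should budget at least five days and stop once both strains have added nothing for two days in a row. Five days is a lightly supported starting point, so the observed plateau governs.

**3. How do they reach their decision?**

Plates finishing with around 30–300 colonies give CFU/mL as colonies / (mL spread × fractional dilution). The required volume in milliliters is ten billion divided by that value. They should weigh time to plateau separately, since slow recovery may also matter when restarting a batch.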